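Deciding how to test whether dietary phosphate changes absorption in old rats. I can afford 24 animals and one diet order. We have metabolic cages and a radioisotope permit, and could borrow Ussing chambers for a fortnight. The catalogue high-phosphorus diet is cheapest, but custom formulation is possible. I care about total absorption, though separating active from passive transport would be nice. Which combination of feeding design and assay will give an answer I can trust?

I'd use two custom matched diets, twelve rats each, with a metabolic balance study as the primary assay. Balance measures total net absorption from real food, and two groups preserve power in variable old animals.

1. Order 0.6% and 1.2% phosphorus on one purified base, with the same calcium and vitamin D, and matched sodium and potassium. Have the supplier blend monobasic and dibasic phosphate to match diet pH, since monobasic alone adds acid that may alter active uptake. That effect is uncertain and varies between labs, but matching is cheap. Include an indigestible marker such as 0.3% titanium dioxide to correct for incomplete faecal recovery. Order about 30% extra and check both diets' phosphorus and slurry pH.
2. Give everyone control diet for two weeks, including cage habituation and a baseline balance. Check creatinine, since kidney disease is common in old rats, then randomise by weight and kidney function.
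3. Feed the test diets for two weeks, introducing high phosphate over several days to avoid diarrhoea. Pair-feed if intakes diverge. Check urine pH and blood bicarbonate, because equal food pH doesn't guarantee equal acid load.
4. Collect faeces and urine for the last four or five days. Weigh spilled food and keep crumbs out of the collections, as they can badly distort the result.
5. Calculate intake minus faecal phosphorus, and analyse with baseline as a covariate. Report both milligrams per day and percentage of intake, since the amount can rise while the fraction falls. Urinary phosphorus provides a useful cross-check.

At termination, use the Ussing chambers for jejunal phosphorus-33 flux, with and without sodium. About 0.1 mM phosphate favours active transport, while several millimolar mostly shows the passive route. Practise on spare tissue, monitor resistance, and stagger diet starts so that two to four rats, balanced across groups, finish each day of the loan. If the chambers prove troublesome, freeze mucosa for brush border vesicle uptake, which gives you the sodium-dependent component.

The catalogue diet is fine only if it has a control matched as above, including pH. Comparing it with chow confounds phosphate with phytate, fibre and calcium. If adaptation of active transport matters most, compare 0.1% with 1.2% instead. Tracer gavage suits questions about acute uptake, but won't replace balance for daily absorption.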